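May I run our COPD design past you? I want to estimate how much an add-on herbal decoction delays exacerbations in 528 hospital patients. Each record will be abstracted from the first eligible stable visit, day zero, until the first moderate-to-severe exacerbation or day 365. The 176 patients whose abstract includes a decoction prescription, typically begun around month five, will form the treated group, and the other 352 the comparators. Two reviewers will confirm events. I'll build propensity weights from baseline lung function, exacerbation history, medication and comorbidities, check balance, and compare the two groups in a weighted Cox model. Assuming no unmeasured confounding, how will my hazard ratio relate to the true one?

Suppose the study reports a large benefit from a useless decoction, despite excellent balance and confirmed events. Neither check examines how patients entered their groups. Because abstraction stops at the first exacerbation, a prescription appears only if the patient remained event-free long enough to receive it. Someone who would have started in month five but exacerbated in month two automatically becomes a comparator.

Could comparators who start the decoction later explain the error? Those starting before their event are already classed as treated, and starting afterwards cannot affect time to first exacerbation. The misclassified time therefore lies in the treated group, which is credited with untreated months that were guaranteed to be event-free.

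This immortal time is built into the design, and it is large. Roughly 176 times five, or 880 person-months, is misassigned, out of at most 2,112 in that group. Including it lowers the treated event rate by roughly 40% or more, while withholding it from the comparators raises theirs. Baseline weights cannot repair this.

The hazard ratio will therefore fall well below the true one, exaggerating benefit even without confounding. An inert decoction could give roughly 0.5 or lower. Treatment should instead be time-varying, with patients counted as untreated until their prescription date, and with weights updated if changing clinical status drives prescribing. Alternatively, a landmark analysis could classify patients still event-free at month six by treatment received so far, and follow them from then.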